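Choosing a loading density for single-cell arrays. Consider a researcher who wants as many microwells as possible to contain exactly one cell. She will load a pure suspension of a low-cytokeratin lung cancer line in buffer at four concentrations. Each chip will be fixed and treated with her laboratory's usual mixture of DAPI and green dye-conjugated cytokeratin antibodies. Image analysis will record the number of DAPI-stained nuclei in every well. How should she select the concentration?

She can select it from the nuclear counts as they stand. For each chip, she should calculate the fractions of wells holding no nuclei, one nucleus and several nuclei. Raising the concentration initially fills empty wells, but eventually creates more multiple occupancies, unless the wells are too small to admit a second cell.

The choice of cytokeratin stain becomes important when these cancer cells must be distinguished from leukocytes. For low-cytokeratin lung lines spiked into blood and counted on microwell chips, directly labelled antibodies find only about a tenth of the cells. Indirect staining with unlabelled primaries and a fluorescent secondary is then needed, and finds approximately half to three-quarters.

Here the suspension contains just one cell type, and occupancy is read from DAPI, which binds DNA regardless of cytokeratin expression. Faint green staining cannot make an occupied well register as empty. She should therefore retain her usual mixture, average the occupancy fractions over replicate chips, and load at the concentration that gives the most singly occupied wells.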